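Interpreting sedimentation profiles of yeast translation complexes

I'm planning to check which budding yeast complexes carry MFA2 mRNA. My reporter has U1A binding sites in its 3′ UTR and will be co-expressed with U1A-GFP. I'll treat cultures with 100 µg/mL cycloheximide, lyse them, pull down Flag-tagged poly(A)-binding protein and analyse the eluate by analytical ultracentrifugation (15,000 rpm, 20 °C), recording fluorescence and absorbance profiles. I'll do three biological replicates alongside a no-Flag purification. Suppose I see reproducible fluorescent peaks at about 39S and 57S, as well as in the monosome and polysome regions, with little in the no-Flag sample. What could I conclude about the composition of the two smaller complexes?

This experiment applies two selections. The Flag purification recovers material associated with poly(A)-binding protein (Pab1), and fluorescence then picks out the particles carrying U1A-GFP, which binds the reporter's hairpins. Free U1A-GFP sediments at only a few S, so fluorescence at 39S or 57S means that it is travelling with something much larger.

Could it simply be sticking to ribosomes or other RNA? The no-Flag sample doesn't address that, but U1A binds its hairpin with roughly nanomolar or better affinity and unrelated RNA far more weakly. Weakly bound protein should largely be lost during washing and dilution, so sticking is an unlikely source of distinct, reproducible peaks. A strain with the reporter lacking its hairpins would confirm this directly.

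You can reasonably conclude that both complexes contain MFA2 reporter mRNA and Pab1. The monosome and polysome signals fit with that reporter also being translated. Both smaller particles sediment too slowly to contain a complete 80S ribosome. The 57S species is a good candidate for an mRNA complex carrying a 40S subunit, while 39S could be an mRNA–protein complex without one, but sedimentation coefficients depend on shape as well as mass and don't identify components. To assign the rest, repeat the purification with GFP fusions to small- and large-subunit proteins, eIF4E and eIF4G, and see which appear in each peak.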